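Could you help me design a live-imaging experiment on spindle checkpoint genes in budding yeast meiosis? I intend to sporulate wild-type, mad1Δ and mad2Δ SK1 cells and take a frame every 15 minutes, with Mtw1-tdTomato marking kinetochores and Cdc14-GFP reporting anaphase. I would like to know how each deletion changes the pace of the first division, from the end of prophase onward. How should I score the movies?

Score each event independently, because the usual order is unreliable in these mutants. In SK1 meiosis I, mad1Δ and mad2Δ cells frequently release Cdc14 before the kinetochore cluster splits, so your anaphase marker can precede your metaphase marker.

1. Add mad3Δ. It loses the checkpoint but keeps the normal order and reaches splitting without delay, so it shows what checkpoint loss alone does.

2. Build sister strains of every genotype, carrying Mtw1-tdTomato with either Cdc14-GFP or Rec8-GFP.

3. For each cell, record when the kinetochores recluster at prophase exit, when the cluster splits in two, and when Cdc14 leaves the nucleolus or the bulk of Rec8 disappears. Search for release before splitting as well as after it.

4. Calculate splitting time minus reclustering time, and report it separately from metaphase I. Expect it to be longer in mad1Δ and mad2Δ. Their total time from reclustering to Cdc14 release is shorter than in wild type, so that total would conceal the delay.

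5. Plot Cdc14 release time minus splitting time for every cell. Keep the negative values, since they identify reversed cells.

6. In each Rec8-GFP strain, confirm that bulk loss follows splitting and coincides with poleward separation of the kinetochores. Rec8 loss marks anaphase I onset in mad2Δ, but its behavior in mad1Δ is unproven, so that strain has to pass this check.

7. Calculate metaphase I as Rec8 loss time minus splitting time. Expect similar shortening in mad2Δ and mad3Δ, and probably in mad1Δ too.

The delay and the reversal reflect a Mad1/Mad2 function that Mad3 does not share. Escaped Cdc14 might undo phosphorylations needed to reach metaphase, or a biorientation defect might make splitting late, but you need not settle that to score the movies. Report the two intervals separately, and call anaphase I by Rec8 loss in mad2Δ, and in mad1Δ once it passes step 6.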